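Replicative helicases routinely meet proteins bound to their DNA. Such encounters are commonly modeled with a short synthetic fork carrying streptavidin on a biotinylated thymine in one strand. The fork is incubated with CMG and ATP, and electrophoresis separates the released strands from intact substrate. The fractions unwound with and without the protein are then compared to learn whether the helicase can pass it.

The components should be added in a fixed sequence: CMG with ATPγS to permit loading, then the roadblock, and lastly ATP. A roadblock installed beforehand through standard biotin-dT can reduce unwinding roughly twofold, mimicking a barrier to movement. Hindered loading is the probable explanation, and comparing both sequences reveals whether a given fork is affected.

The attachment must also last. Streptavidin is stable on single strands but dissociates from standard biotin-dT within a duplex. Use traptavidin or a PEG4 spacer, and measure retention on duplex DNA exposed to free biotin without helicase.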